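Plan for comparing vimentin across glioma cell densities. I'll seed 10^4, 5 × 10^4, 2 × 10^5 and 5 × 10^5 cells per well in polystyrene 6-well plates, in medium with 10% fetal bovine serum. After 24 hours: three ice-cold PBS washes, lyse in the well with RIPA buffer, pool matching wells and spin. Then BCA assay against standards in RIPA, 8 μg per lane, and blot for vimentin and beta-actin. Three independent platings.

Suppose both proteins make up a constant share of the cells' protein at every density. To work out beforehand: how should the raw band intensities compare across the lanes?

Equal loads give equal bands only if the measured protein is equally cellular in every lysate. Consider a serum protein in the well. It reaches the polystyrene within minutes, adsorbs, and has a day to settle there. Cold PBS removes its dissolved neighbours but leaves much of the bound layer. RIPA detergents then release a good part of that layer into the lysate, where BCA counts it as protein. Standards made in RIPA do not correct for this.

The size of the effect can be estimated roughly. A well has about 10 cm² of surface, and a few tenths of a microgram per cm² would contribute perhaps 2–4 μg. At about 0.3 ng per cell, the four densities supply around 3, 15, 60 and 150 μg of cell protein, somewhat more with growth. Taking 3 μg of serum protein, the cellular shares are about 50%, 83%, 95% and 98%. The contamination would need to be below about 0.3 μg to be negligible in the sparsest wells. Pooling does not help, because each added well brings its own coating.

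Both raw bands should therefore be weakest at 10^4 cells, plausibly around half the dense-culture intensity, slightly weak at 5 × 10^4, and nearly equal in the top two lanes. The 8 μg loads would contain roughly 4, 6.7, 7.6 and 7.8 μg of cell protein. Vimentin and actin should fall together, leaving their ratio constant within the linear range. Cell-free wells incubated with medium, washed and extracted identically would measure the background, and detaching and washing cells before lysis would largely avoid it.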